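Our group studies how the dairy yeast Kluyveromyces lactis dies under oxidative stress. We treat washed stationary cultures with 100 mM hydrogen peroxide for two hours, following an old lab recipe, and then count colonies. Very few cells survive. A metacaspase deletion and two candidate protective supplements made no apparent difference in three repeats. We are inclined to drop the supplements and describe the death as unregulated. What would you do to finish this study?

I would first find out whether your recipe uses much more peroxide than full killing requires. Doses that leave similar numbers of control survivors need not be equally open to rescue. In stationary baker's yeast killed by glucose alone, a tenfold excess can obscure around three logs of protection. Peroxide also changes its mode of killing with dose, so the concern is reasonable here. Its size in your organism is uncertain, and further repeats at 100 mM cannot settle it.

1. Run a broad series on wild type, such as 0, 1, 2, 5, 10, 20, 50 and 100 mM peroxide. Use the same culture age, cell density, temperature and exposure time throughout, and stop every exposure in the same way.
2. Plot log survival against dose, where survival is CFU afterward divided by CFU beforehand. Choose the lowest dose at which killing levels off. Empty plates mark only your detection limit, so plate more cells if needed. If there is no plateau, use a lower dose that gives substantial, countable killing.
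3. Test the mutant and supplements at that dose and at 100 mM together. Use several supplement concentrations and include peroxide-free controls. Do not assume that a briefer exposure at 100 mM can replace the lower dose.
4. At each dose, compute protection as log10(test survival / control survival). Estimate the difference between doses with a confidence interval.
5. Measure residual peroxide. Cells break it down and supplements may consume it, so apparent rescue could reflect reduced exposure.
6. Follow up hits with propidium iodide and reactive oxygen staining.

If rescue appears only at the lower concentration, call it dose-dependent and keep those candidates. If it appears at neither, report the doses and intervals. Your present data show no detectable protection at 100 mM, which is too little to establish that the death is unregulated.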